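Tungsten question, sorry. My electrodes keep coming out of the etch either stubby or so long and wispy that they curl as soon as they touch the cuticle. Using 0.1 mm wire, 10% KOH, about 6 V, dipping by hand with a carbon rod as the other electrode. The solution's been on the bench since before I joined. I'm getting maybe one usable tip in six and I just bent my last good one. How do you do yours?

Make fresh KOH first. It absorbs CO2 on the bench and turns to carbonate, so etching becomes slow and erratic. Your 10% and 6 V are reasonable. If the supply is DC, the tungsten must be positive.

The next suspect is the dipping, since the stroke sets the taper. Deep strokes and overetching give wisps, while shallow or stationary immersion gives stubs. Mount the wire vertically on a manipulator and dip the last 1 to 2 mm about once a second, checking under a microscope every ten to twenty dips. Once it tapers, drop to 2 or 3 V and finish with a few brief dips of just the end. Aim for a smooth, pencil-like cone with a tip of about a micron or less, then rinse in water. Wear eye protection, as the bubbles throw caustic mist.

Try five that way. If they're all wispy, shorten the stroke and stop sooner, and if they're all stubby, lengthen it. If they still vary, clean the clips and carbon rod and cut back to fresh wire, since tungsten can split when snipped.

Keep your bent and wispy ones. Dipping just the damaged end to etch it off, then repointing at low voltage, often rescues them in a minute or two.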